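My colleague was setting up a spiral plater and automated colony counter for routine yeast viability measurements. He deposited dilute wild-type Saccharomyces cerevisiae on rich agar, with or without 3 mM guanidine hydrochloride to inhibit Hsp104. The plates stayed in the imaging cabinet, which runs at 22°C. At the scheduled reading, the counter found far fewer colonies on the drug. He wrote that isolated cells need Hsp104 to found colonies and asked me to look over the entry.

The same concentration of guanidine can be nearly harmless at 30°C yet stop wild-type colonies from forming at about 22°C, particularly when cells are sparse. A spiral plater thins the inoculum to single cells, so his setup combined both unfavorable conditions. The drug also does more than inhibit Hsp104, which leaves his conclusion unsupported.

I advised him to keep incubating and imaging, since the counter scores very small colonies as absent. He should then spiral-plate onto 0, 0.5, 1, 2 and 3 mM at his usual density, keeping one set in the cabinet and another at 30°C. Normal growth in the warm set would argue against bad agar. For each condition, relative plating efficiency is colony-forming units per mL with drug divided by the value without.

Only qualitative observations on a few strains are available, so his own series must set the dose. He should take the highest one giving dependable isolated colonies and check that it still cures a prion reporter. His claim should be withdrawn unless an hsp104 deletion reproduces the defect on drug-free agar in that cabinet.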